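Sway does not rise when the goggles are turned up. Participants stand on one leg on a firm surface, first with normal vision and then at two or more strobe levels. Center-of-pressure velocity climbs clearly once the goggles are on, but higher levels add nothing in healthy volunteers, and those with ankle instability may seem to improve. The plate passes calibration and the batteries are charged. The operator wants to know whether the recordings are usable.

Reanalyze the levels as unordered categories, and keep the recordings. When goggles hold the clear interval constant, higher levels block more vision while flickering more slowly, so the level number is not a dose.

Label each category with its occluded fraction, opaque / (clear + opaque), and its frequency, 1 / (clear + opaque), using seconds. If your lowest level already blocks about half of each cycle, a plateau is expected in healthy adults. Do not assume this for milder occlusion or moving tasks.

Next, express each velocity as a percent change from normal vision, and run a two-sided test of the group-by-setting interaction before merging levels. Greater sway at the faster setting is plausible in ankle instability, but it is weakly established and its cause is unknown. Inspect raw velocities, trial order and repeated attempts. If levels always ascended, practice could explain the improvement, so check with a counterbalanced session.

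If you need steadily increasing difficulty, try progressively softer foam, or pilot more settings alongside eyes-open and eyes-closed trials.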